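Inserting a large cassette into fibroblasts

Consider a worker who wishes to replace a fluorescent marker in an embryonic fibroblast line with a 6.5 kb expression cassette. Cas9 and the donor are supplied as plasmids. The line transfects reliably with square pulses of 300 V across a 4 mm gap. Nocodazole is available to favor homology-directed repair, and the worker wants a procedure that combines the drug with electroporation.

The natural choice, overnight arrest followed by the established program, can kill most of the culture. Arrest lowers pulse tolerance, possibly through microtubule loss or mitotic stress, although the cause is unproven. Cells exposed to 0.7 µg/ml for 15 hours should instead receive two 10 ms pulses at 250 V, 10 seconds apart. Around four in five can be expected to survive.

Even then, pretreatment adds little insertion. The larger benefit, about fourfold in apparent knock-in, may come from supplying the drug during the pulse. Include 7 µl of 2.5 mg/ml stock in a 250 µl suspension of untreated cells, giving 70 µg/ml, and use the established program. Transfer the cells to drug-free medium and renew it after 15–18 hours. About ten days later, amplify and sequence both junctions.

These figures reflect one reporter line, and laboratories report inconsistent outcomes. Endogenous loci, other cell types and Cas9 ribonucleoproteins need their own validation. Before scaling up, check arrested cells at several voltages, and compare cuvette dosing with an equal amount of DMSO.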